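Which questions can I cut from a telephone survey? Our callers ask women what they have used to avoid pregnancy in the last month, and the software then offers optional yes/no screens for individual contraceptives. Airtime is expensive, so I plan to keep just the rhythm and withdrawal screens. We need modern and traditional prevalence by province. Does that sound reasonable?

Keep all the screens. Your cut assumes that women volunteer anything obtained from a clinic, but asking by name can uncover substantial modern use. In some settings, it roughly doubles reports of implants and injectables. One untested explanation is that an old implant does not feel like something a woman is currently doing.

Have callers describe every method she has not mentioned, even if she said "nothing" or has already given one. Save the initial and prompted responses in separate fields, with the same reference month.

At each stage, compute weighted modern-only, traditional-only and combined shares. Add the modern-only and combined changes to get your modern gain. Under most-effective-method coding, the traditional gain is just the traditional-only change, and you should expect it to be smaller. Under any-use coding, it also includes the combined change, yet modern gains can still rival it. Publish both.

Results vary among researchers and may differ by telephone, so trial the full script first. Check surprising increases by caller, and ask for insertion or injection dates.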